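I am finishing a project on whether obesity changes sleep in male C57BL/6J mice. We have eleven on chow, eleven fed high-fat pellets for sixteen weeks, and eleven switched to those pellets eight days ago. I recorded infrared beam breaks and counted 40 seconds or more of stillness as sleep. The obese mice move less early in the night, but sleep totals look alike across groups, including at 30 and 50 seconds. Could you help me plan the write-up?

Please leave out any claim that sleep is unchanged. Obese mice typically sleep an hour or two more per day by EEG, and beam scoring can lose that difference entirely. Thresholds of 20, 30, 40 and 50 seconds all fail, so your sensitivity check offers no protection. Wider bodies might trip beams with smaller movements, but that explanation is untested.

1. Present the existing data as locomotor activity, using counts per mouse for each light phase and two-hour interval. Say explicitly that they leave the sleep question open.
2. Answer that question with EEG/EMG in all three groups. Your newly switched mice could already sleep like obese mice while remaining much more active.
3. Provide bedding and nesting material, and confirm that the high-fat groups keep gaining weight normally during recording.
4. Regress activity and EEG wake time separately on both current weight and percentage weight change, since wakefulness may follow both while activity follows weight alone.

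There is no established correction factor for your present sleep totals. If EEG is out of reach, write this as an activity paper.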